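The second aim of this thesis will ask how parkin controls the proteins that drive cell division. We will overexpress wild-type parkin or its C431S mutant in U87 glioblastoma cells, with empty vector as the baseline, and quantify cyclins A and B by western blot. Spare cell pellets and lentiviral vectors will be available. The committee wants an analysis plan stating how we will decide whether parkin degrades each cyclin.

We will not assign degradation from protein recovery with C431S. In U87 cells, parkin represses both cyclin genes, and this mutation impairs that repression while also abolishing the protein decrease. Recovery is thus compatible with either route.

First, we will measure each cyclin's mRNA and protein under all three conditions. The mutant would be adequate if wild type left the transcript unchanged or both constructs lowered it equally. We expect weaker repression by the mutant, so we will budget for separating the effects by location.

Second, we will attach a nuclear export signal to the N terminus of wild-type parkin, retaining cysteine 431, and make a stable line by lentiviral transduction.

Third, we will verify redistribution by imaging and fractionation. Nuclei will be pelleted at 850 × g for 5 minutes and the cytosol cleared at 20,000 × g for 90 minutes, both at 4 °C. Lamin B1 and tubulin will mark the respective fractions. We will calculate parkin signal as nuclear/(nuclear + cytoplasmic), expecting a reduced value with some nuclear parkin remaining.

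Fourth, we will titrate wild type until its protein level matches the fusion's, and then remeasure both cyclins and their transcripts. This is the essential control, because the fusion is far less abundant and scarcity alone could account for lost repression.

Finally, we will interpret each cyclin separately. We expect the fusion to repress neither transcript and to lower only cyclin B protein. If matched wild type still lowers cyclin A mRNA and protein, we will test promoter occupancy and a reporter lacking the binding site, since export might also remove degradation in the nucleus. If the fusion lowers cyclin B protein without its mRNA, we will test for cytosolic degradation by measuring cyclin B ubiquitination and half-life.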